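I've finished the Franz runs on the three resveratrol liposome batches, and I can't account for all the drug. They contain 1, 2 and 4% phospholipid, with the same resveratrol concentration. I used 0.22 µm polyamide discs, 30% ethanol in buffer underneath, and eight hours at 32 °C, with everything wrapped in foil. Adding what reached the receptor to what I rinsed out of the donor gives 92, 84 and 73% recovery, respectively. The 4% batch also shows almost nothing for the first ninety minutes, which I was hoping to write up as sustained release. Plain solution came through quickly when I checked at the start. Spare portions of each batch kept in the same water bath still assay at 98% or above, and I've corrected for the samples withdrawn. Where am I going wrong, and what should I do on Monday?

The missing resveratrol is probably in the polyamide (nylon) discs, perhaps held by adsorbed phospholipid. That would explain the loss rising with lipid, the lag and the fast plain solution, which has no lipid to deposit, so don't claim sustained release yet. Your bath controls argue against degradation.

On Monday:

1. Extract the used discs twice in 2 mL methanol, sonicating for 15 minutes away from light. You're looking for roughly 8, 16 and 27% of the dose. If they're gone, rerun the 4%.
2. If recovery still falls short, rinse the glassware and seals with methanol.
3. Expose a fresh disc to blank 4% liposomes, rinse, then run plain solution. A new lag confirms the artefact.
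4. Repeat all three batches on soaked 12 to 14 kDa regenerated cellulose or 0.2 µm PTFE, aiming for over 90% recovery. Compare rates with polyamide, as the ranking may change. Choose a membrane with short lags and little retained drug for every batch, and check that lipid isn't crossing. Reduce the ethanol if solubility allows, since 30% can make liposomes leak, but check that your medium wets PTFE.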